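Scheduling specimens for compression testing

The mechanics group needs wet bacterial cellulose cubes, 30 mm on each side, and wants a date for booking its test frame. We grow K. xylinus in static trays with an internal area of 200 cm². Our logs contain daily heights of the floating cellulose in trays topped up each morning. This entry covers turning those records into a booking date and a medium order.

A date extrapolated straight from those heights could arrive with nothing fit to test. Even 1 mm feeds can submerge floating cellulose, so the logged height may represent loose sheets that cannot yield a cube. Base the schedule on anchored cultures.

1. Secure woven stainless steel mesh level with the initial surface of the inoculated medium. The first pellicle will form within it and stay put during feeding.
2. Specify a 1 mm aperture, since holding depends on ingrowth. A 0.2 mm weave fails to hold, and a 2 mm weave keeps more cellulose at harvest. This guidance is qualitative, so confirm grip in a spare tray.
3. After the pellicle appears, feed 0.1 × 200 = 20 mL daily from above to prevent stalling.
4. Allow about 40 feeding days after establishment, because growth runs just below 1 mm daily and cubes need trimming. Order 800 mL per tray plus the starting fill.
5. Confirm the booking after slicing a washed slab vertically. Bonded laminations are acceptable, but sliding layers would invalidate the test.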